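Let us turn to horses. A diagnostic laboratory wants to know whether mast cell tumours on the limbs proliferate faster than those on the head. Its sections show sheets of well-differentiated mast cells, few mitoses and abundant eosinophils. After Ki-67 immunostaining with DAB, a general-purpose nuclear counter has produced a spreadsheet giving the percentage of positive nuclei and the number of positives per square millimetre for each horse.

These numbers arise when a program finds nuclei and accepts any that pass a single brownness threshold. An eosinophil with a faint nonspecific tint therefore counts just as a cycling mast cell does. With few tumour cells cycling, such false positives can outweigh dilution and inflate both columns. The more inflamed site could then appear more proliferative.

Go back to the images and outline the tumours, avoiding ulcers, adnexa, large vessels and lymphoid aggregates. Grade nuclei by mean central DAB. Where 0 is darkest and 255 is white, try below 70 as strong. That starting point comes from dogs, so move it until equine granulocytes are rejected and convincingly labelled tumour nuclei survive. Compare sites using strong nuclei divided by tumour area in mm², retaining the paler counts and percentages.

Check against manual counts, then compare again without tumours whose inflammatory cells exceed 10% of tumour cells. Dark staining probably favours tumour cells, but only double labelling can confirm it. Should the eosinophils prove unstained, they merely dilute the percentage.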